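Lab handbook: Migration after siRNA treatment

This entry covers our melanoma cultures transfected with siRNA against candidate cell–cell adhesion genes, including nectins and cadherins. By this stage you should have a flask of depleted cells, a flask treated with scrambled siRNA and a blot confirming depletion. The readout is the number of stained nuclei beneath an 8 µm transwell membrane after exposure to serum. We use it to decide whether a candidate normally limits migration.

Most newcomers starve the flasks, harvest the cells and pipette them straight above serum. Avoid that here. Harvesting strips the scrambled cells of the junctions you are studying, so they may migrate as freely as the depleted cells. Steps 3 and 4 matter most for preventing this.

1. **Pilot each line.** Vary density and settling time, then check viability and stain for α-catenin or the relevant cadherin. The need for settling is established for only one protein in one melanoma background, and starvation may not produce junctions in every culture.
2. **Wash harvested cells into serum-free medium without insulin or IGF1.** Check supplement labels, because either factor can suppress junction formation.
3. **Plate densely.** Begin at 120,000 cells/cm², which is about 40,000 per 6.5 mm insert. Cells must touch to form junctions, however long you wait.
4. **Starve on the membrane for 12 hours.** Use 100–200 µL above and 600 µL below, both serum-free, so that contacts develop without a gradient drawing cells away. Extending this to 24 hours can widen the difference if the cells stay healthy.
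5. **Fix spare inserts at the end of settling.** Use them to inspect the upper layer and count cells already underneath, so that you know the starting state.
6. **Transfer the remaining inserts into 10% serum.** Leave the serum-free upper medium alone, because pipetting can tear the layer.
7. **Fix and count.** Allow about 6 hours for fast lines and 10–24 hours for slow ones. Report depleted divided by scrambled from the same run, since absolute counts drift between days.
8. **Test the dependence on contact.** Repeat both treatments at high and low density, settled and unsettled, with identical total starvation. If junctions provide the restraint, sparse or unsettled scrambled cells should approach the knockdown.

Never record a candidate as negative unless its scrambled control had junctions when migration began.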